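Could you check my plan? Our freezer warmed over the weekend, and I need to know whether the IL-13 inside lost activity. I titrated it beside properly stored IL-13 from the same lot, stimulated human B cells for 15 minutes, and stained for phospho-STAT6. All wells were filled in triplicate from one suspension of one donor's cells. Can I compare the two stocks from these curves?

These curves arise when IL-13 binds its receptor and the associated kinases phosphorylate STAT6, so they reflect both the cytokine and the cells. The cells become a problem when you rank different people for function. Donors carry different amounts of a truncated IL-13Rα1 that permits phosphorylation but restrains later responses, and that comparison calls for next-day CD23 induction against cells cultured without cytokine.

Your wells all came from one suspension. Both stocks met the same receptor mixture, so it cannot create a difference between them. Go ahead with your phospho-STAT6 data.

1. Gate the B cells identically throughout, and subtract the unstimulated median fluorescence from each well's median.
2. Fit four-parameter logistic curves, and check that their slopes and plateaus agree.
3. Calculate relative potency as the reference EC50 divided by the warmed stock's EC50. A value of 0.5 would mean that about half the activity remains.
4. Repeat with independent dilutions to gauge pipetting error.

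Keep the stock if its potency and confidence interval fall within your usual acceptance limits.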